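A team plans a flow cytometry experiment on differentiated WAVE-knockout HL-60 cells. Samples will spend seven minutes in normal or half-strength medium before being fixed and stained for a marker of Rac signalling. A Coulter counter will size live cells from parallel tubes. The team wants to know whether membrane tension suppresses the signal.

1. What is the usual reading, and why does it fail?

Bigger cells are assumed to be tenser. Yet these cells swell roughly twofold without any detectable sustained rise in tether force.

2. Would wild-type-like staining settle it?

No. Dilution brings their signalling into line with equally diluted wild type even when force stays flat.

3. What should the team add?

Outcomes differ across labs, so they should measure tether force and volume in their own live cells, before dilution and around minute seven. They should claim increased tension only if force rises clearly above an isotonic sham.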